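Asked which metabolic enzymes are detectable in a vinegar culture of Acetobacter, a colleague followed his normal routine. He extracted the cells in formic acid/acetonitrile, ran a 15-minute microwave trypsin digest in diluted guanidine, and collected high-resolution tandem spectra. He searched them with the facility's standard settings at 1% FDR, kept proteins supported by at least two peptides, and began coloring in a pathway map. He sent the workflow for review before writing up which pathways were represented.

The map should wait until the search has been revisited. The standard allowance of two missed cleavages presumes that trypsin nearly finished its work. With this preparation, long peptides retaining several uncut sites may outnumber the rest, and an enzyme can fail the two-peptide rule simply because its peptides were never candidates. His identification table cannot show that.

He should return to the raw files and compute M = z × (m/z − 1.0073) for everything selected for fragmentation. A substantial population heavier than 3,000 Da is the warning sign. He should then search with five missed cleavages, a ceiling near 6,000 Da, and length and charge ranges that accommodate those ions. Otherwise identical searches at two, three and four will show where the yield flattens, or whether he must go past five. The smallest limit near that point should feed the map, once he has verified that the recovered sequences have extra uncleaved sites and clearly outscore decoys.

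Peptide counts will probably at least double, although support for that estimate comes from few species. Protein counts may grow much less, so he must recount them directly.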